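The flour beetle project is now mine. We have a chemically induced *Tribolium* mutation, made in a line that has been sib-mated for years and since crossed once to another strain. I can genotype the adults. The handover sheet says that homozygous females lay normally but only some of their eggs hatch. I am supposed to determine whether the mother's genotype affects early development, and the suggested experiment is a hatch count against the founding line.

The founding line is unmutagenized, but that does not make it healthy. If inbreeding kills many of its embryos at the outset, it could hatch as poorly as the mutant for a different reason. Heterozygous sisters alone could mislead me the other way, since recessive background defects may be masked in them. I need both controls, and I need to see when embryos fail.

1. I will mate mutant, heterozygous sister and founding-line females to one wild-type stock. If a second independent allele exists, I will use mothers carrying both to complement unrelated induced mutations.

2. I will score 300 to 400 eggs per genotype after allowing full time to hatch, and compare the controls first. A substantial gap means hatching alone cannot establish a partial effect.

3. I will fix short collections at two ages during cleavage, at least 150 eggs per cross, and stain with DAPI. Fly timings will not transfer, so I need a pilot. While divisions are synchronous, cycle ≈ 1 + log2(nuclei). Later stages can be ranked from surface nuclei.

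4. I will fit an ordinal logistic regression of cycle on maternal genotype and collection time. I will test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

5. The crucial step is to use the controls to locate any background arrest, remove embryos stalled there from every genotype, and refit. I will report both analyses and the fractions removed, without subtracting the founder's failure rate as a fixed correction.

6. If the controls now agree and the mutant differs from both, I have support for a maternal effect. If the mutant resembles the founder, background remains sufficient. A mutation acting at the excluded stage would require outcrossing or transgenic rescue.

The evidence for this approach is limited and comes from flies, so my controls must show whether these beetles have the problem.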